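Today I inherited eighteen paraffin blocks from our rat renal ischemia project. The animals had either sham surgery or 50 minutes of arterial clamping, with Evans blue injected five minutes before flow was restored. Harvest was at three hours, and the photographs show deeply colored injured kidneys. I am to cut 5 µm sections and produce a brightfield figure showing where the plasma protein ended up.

Blue in sections this thin marks blood that arrived after injection, while leaked dye can go unseen even in a dark kidney. I therefore cannot treat colorless tubules as spared.

My figure needs albumin immunostaining, with peroxidase quenched and a no-primary control. I'll plot the percentage of tubules in each zone with luminal or diffuse cytoplasmic signal, ignoring vessels and reabsorption droplets. The photographs will document gross leak, and neighboring unstained sections will show where blood returned. Since the evidence for this mismatch is slim, I'll check both slides against each photograph.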